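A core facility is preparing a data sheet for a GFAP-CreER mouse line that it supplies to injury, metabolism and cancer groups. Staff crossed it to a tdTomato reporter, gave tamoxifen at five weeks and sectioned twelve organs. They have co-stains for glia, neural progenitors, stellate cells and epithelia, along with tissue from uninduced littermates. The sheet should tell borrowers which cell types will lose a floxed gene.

Start with how a cell enters that list. It must recombine, appear in a section and be identified. A panel chosen from known GFAP expression cannot identify endothelium, so red vessel cells get scored as neighboring glia. Adding organs cannot repair that omission.

Next consider which omissions matter. A tumor can grow from one cell, and a small fraction of skin endothelium is still many cells. Such sparse GFAP-CreER activity can give angiosarcoma in nearly every mouse when Pten, Trp53 and Ptpn12 are deleted, although Pten/Trp53 deletion leaves skin vessels looking normal.

It follows that you should add CD31 in every tissue, especially head, limb and perianal skin. Find vessels first, then check for reporter, using confocal stacks and nuclear ERG to confirm identity. Score uninduced controls likewise.

If a fraction p is labeled, the chance of finding none among N independent cells is about exp(−pN). Setting this to 0.05 gives p ≈ 3/N. Excluding 0.1% therefore takes about 3,000 negative endothelial cells per site, spread across sections and mice because labeling clusters. The evidence rests on one line, so publish your own fractions.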